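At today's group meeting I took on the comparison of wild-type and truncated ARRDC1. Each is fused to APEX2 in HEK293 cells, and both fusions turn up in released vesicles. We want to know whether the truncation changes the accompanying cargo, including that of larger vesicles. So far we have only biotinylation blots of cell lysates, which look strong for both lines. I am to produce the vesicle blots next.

Those lysate blots can't tell me that vesicles will label. If I dose the cultures and isolate vesicles later, both lanes may be empty even with the enzyme packaged, perhaps because vesicles are so sparse in medium. What I need is an intact pellet from each line before any labelling reagent goes in.

That means collecting 48-hour medium made with vesicle-depleted serum and clearing it (300 × g, 10 minutes; 2,000 × g, 20 minutes). I'll skip 10,000 × g to keep the larger vesicles, ultrafilter to about a tenth of the volume, and bring them down with polymer.

Each pellet will sit under 500 µM biotin-phenol for 30 minutes, followed by a one-minute pulse of 1 mM H2O2. Quenching and washing take 10 mM ascorbate, 5 mM Trolox and 10 mm azide, which also go into the RIPA. I must pipette gently, since lost pellet could look like lost cargo.

Support for this order is narrow and qualitative. I'll therefore probe about 25 µg per lane with streptavidin-HRP, alongside peroxide-free pellets, before comparing constructs.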